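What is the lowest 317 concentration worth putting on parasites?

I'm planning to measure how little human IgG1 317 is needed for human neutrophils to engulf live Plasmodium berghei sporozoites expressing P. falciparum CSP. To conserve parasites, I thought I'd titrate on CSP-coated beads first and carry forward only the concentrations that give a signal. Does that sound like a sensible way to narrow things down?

A bead curve typically comes from coated particles that are washed before meeting neutrophils, whereas live sporozoites stay in the antibody and are spun onto the cells. That handling, or perhaps the density of native CSP, may explain why the doses differ so much. Bead uptake is largely undetectable below 100 ng/mL, but 317 produces robust parasite uptake at 5 ng/mL. Your filter would discard the very doses you want, so use beads only for ranking.

Begin at 5 ng/mL beside matched Fc-silent 317 N297G. Check both targets at 0, 5, 100 and 1,000 ng/mL using the unwashed, spun procedure, with equal volumes and target counts and one donor. Track viability too, since the LS form of 317 kills sporozoites at 500 ng/mL.

Is success at 5 ng/mL guaranteed in your hands? No, though it works with this antibody and parasite, and clear uptake above N297G will confirm it. If only higher doses respond, move up. Otherwise, titrate from 125 to 0.04 ng/mL and keep a 1 µg/mL well.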